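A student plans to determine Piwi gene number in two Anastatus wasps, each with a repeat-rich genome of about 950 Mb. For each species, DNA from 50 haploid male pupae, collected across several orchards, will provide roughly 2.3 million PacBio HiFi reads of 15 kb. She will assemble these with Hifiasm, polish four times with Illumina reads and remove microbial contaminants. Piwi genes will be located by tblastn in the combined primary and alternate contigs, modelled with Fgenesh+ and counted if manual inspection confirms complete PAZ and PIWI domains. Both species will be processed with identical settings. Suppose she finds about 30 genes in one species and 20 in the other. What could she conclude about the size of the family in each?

The reads total about 35 Gb per species, or roughly 36-fold coverage, which would be ample for one genome. Each male is haploid, but pooling 50 from several orchards does more than supply enough DNA: it introduces up to 50 haplotypes, each male contributing only about 0.7-fold coverage. Hifiasm preserves differences between accurate reads, so divergent versions of one locus will often become separate contigs. Many will go into the alternate set, and some will remain as false duplications in the primary set, especially around repeats.

None of the later steps reverses this. Polishing corrects bases and can blur differences between close copies, but it does not remove redundant contigs. Microbial filtering leaves wasp alleles untouched. Searching primary and alternate contigs together then counts those alleles as genes, and domain inspection passes them because an allele has the same complete PAZ and PIWI domains as a true paralogue.

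The effect need not be extreme to explain the result. Fifteen loci represented twice on average give 30 models, while the same fifteen with only five represented twice give 20. Inflation on that scale is quite plausible in a field pool. Identical settings do not equalise it, because it depends on each species' diversity and the relatedness of the males collected.

She could therefore conclude only that the assemblies contain about 30 and 20 Piwi-like gene models. Both figures probably overstate the number per haploid genome, and they do not establish which species has more, although a real expansion remains possible. She should recount on primary assemblies purged of redundant haplotypes, comparing flanking sequence to distinguish alleles from separate loci. Mapping reads back should give about the depth of single-copy genes for real, fixed copies and fractional depth for separated alleles. Summed depth for each group of similar Piwi sequences, ideally from individually sequenced males, would confirm the copy number.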